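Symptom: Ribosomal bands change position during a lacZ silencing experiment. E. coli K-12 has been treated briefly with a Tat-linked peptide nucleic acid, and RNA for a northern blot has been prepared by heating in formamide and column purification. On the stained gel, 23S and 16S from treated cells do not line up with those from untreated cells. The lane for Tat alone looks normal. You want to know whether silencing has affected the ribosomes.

Likely cause: Hot formamide extraction can shift rRNA bands from cells exposed to intact Tat-PNA, despite column purification. Normal results with free peptide or another carrier do not clear the method. The evidence comes from Salmonella, so confirm it in your strain.

Test: Treat fresh cultures with targeting and scrambled conjugates, and keep one untreated. Split each between formamide and lysozyme lysis, using the same columns.

For the lysozyme portion, stabilize for 10 minutes in RNAprotect Bacteria and pellet (21,000 × g, 20 minutes, 4°C). Digest for five minutes at room temperature with 0.5 mg/mL lysozyme in TE, pH 8.0, vortexing three times. Add 3.5 volumes of RLT, bring ethanol to 60%, and purify with miRNeasy. Compare 75 ng of each RNA on a 6% polyacrylamide gel containing 7 M urea, using SYBR Gold.

Remedy: If both conjugates shift the bands and lysozyme restores alignment, switch all samples to lysozyme and do not report ribosome damage. Repeat this validation whenever you introduce a new conjugate.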